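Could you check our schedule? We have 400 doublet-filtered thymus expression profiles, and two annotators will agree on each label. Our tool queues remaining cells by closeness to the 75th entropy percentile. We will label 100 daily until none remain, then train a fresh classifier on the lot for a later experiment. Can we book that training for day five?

Individual labeling quirks are the common worry, and requiring agreement limits those.

Your queue does resemble a risky design, in which a learner gets only middling examples. When a few hundred cells are chosen from thousands, that percentile does worse than random, probably by missing both the hardest cells and broad coverage. One would then remove doublets separately and label the most uncertain.

That harm requires some cells to stay unlabeled, however, and you will label all 400. Your interim models may well be poorer, but you are not keeping them. Every ordering delivers the same cells to the final classifier. Leave the queue as it is, label for four days, and book the training for day five.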